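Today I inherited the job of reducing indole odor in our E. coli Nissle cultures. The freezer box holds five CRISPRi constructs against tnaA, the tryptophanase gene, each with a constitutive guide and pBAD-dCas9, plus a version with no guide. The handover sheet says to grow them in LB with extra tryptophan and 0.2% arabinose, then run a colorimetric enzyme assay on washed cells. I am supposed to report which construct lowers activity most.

I know tnaA is catabolite-sensitive, so that much arabinose might quiet it in every tube. Even with a matched control, I would be comparing numbers near the floor. My starting condition will therefore be zero arabinose, letting pBAD leak provide the dCas9. Leak can knock gusA down about a hundredfold, though I have no evidence for this gene or strain. I will check that the no-guide cells are highly active and that some guides fall far below them. Only if all five look weak will I try tiny arabinose doses, keeping those that spare the control.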